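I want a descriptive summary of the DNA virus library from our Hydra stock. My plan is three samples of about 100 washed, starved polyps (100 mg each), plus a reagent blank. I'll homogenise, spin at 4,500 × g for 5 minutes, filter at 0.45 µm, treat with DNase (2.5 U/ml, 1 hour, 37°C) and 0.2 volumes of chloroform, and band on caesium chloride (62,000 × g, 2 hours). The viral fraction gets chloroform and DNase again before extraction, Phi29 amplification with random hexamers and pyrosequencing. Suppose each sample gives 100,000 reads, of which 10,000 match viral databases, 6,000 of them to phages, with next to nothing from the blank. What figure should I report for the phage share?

The figure depends on the denominator. Phage matches make up 6,000 of the 10,000 reads with a viral match, which is 60%, and 6,000 of all 100,000 reads, which is 6%. The other 90,000 reads cannot be counted as non-phage, because many viral sequences have no recognizable relative in the databases. The informative denominator is therefore the reads that could be identified as viral. The nearly empty blank indicates that reagents contributed little.

The preparation does shape the library. Chloroform disrupts many enveloped viruses, filtration loses the largest particles, and Phi29 favours small circular single-stranded genomes. Those effects would matter if the aim were to estimate the proportions of virus particles in living Hydra. Here the aim is to describe the sequenced library, and the read counts measure that directly, so no correction is needed. State the purification and amplification methods, along with the database and match threshold.

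Calculate the share separately for each of the three samples and give the mean and range, since the samples are the replicates. With these counts, the figure to report is 60%, worded as follows: "Phages accounted for 60% of reads with a viral database match (6,000 of 10,000 per sample) in the Phi29-amplified DNA virus libraries, and 10% of all reads had a viral match."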